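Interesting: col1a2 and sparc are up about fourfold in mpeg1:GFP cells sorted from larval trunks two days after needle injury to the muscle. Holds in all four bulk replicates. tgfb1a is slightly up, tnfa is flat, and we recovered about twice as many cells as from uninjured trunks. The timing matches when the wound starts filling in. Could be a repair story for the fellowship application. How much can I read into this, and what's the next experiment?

It's a lead, but it doesn't yet show that macrophages make collagen. Wound fibroblasts express so much col1a2 and sparc that slight carryover, or engulfed material, could give a fourfold rise in every replicate. So could a shift in cell mixture, because larval mpeg1:GFP also labels nonmacrophages, including poorly defined cells expressing col1a2, sparc and rbp4. Macrophages can express collagen in injured zebrafish hearts, so the idea is plausible, but your tgfb1a, tnfa and cell counts don't distinguish these explanations.

- Check the existing data for dcn, lum, pdgfra and muscle genes such as actc1b. A parallel rise favors carryover or engulfment, while rising rbp4 hints at a changed mixture.
- Make the next experiment HCR for col1a2, mfap4 and rbp4 with GFP staining, using about ten injured and ten uninjured larvae at two days. Score cells in confocal stacks across the trunk, requiring mfap4 to call a GFP cell a macrophage. Nuclear signal from intronic col1a2 probes is the strongest evidence of transcription, while signal confined to phagosomes suggests eating.
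- If you sort again, mix uninjured GFP trunks with injured nontransgenic trunks before dissociation. A collagen rise in those GFP cells exposes carryover during preparation. Separating out GFP-positive nonmacrophages takes a validated second reporter, such as mfap4, or single-cell sequencing.

If the signal is intrinsic to macrophages, follow with macrophage-specific col1a2 disruption. If it belongs to neighboring fibroblasts or other GFP cells, ask whether macrophages instruct them, using timed nitroreductase ablation and measuring wound filling. Prefer an mfap4 driver for both, since mpeg1 could also hit the collagen-expressing nonmacrophages.

For the fellowship, say that matrix transcripts are enriched in the mpeg1:GFP-positive fraction during repair, and frame the aim around whether macrophages build matrix or direct its production.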